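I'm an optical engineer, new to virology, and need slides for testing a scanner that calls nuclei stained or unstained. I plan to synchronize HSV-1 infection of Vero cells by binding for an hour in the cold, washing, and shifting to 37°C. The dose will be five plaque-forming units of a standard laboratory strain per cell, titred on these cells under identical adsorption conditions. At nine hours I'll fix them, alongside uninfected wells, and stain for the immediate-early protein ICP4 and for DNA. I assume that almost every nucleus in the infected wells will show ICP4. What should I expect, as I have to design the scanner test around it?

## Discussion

I start with how many cells should escape infection by chance. With five infectious units per cell distributed randomly, the fraction receiving none is e to the minus five, or about 0.7 percent. That calculation would mislead me if cold binding and washing delivered less virus than the titre implies, but the titre was measured on these cells under the same adsorption conditions, so those losses are already counted.

Could cells receive virus and stay silent? Some may, and differences in susceptibility usually leave a few more negatives than the ideal calculation gives. However, Vero cells are highly permissive and make no type I interferon, and this is a standard strain. A plaque also requires ICP4 expression, so the dose already counts virus that gets at least that far. I see no reason to expect a large silent population.

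Then I wonder about timing, since immediate-early sounds transient. The term describes when expression begins, and ICP4 protein remains readily detectable at nine hours. Much of it will be in nuclear replication compartments, with some in the cytoplasm. Positive nuclei may therefore look patchy and vary in brightness, and their host DNA may be pushed toward the rim, but they should still be recognizably stained.

I am confident that the assumption is sound, and would expect roughly 95 to 99 percent of nuclei to be positive, with essentially none in the uninfected wells. I would go ahead as planned, using infected wells as the positive class and identically stained uninfected wells as the negative class. When scoring the scanner, I would inspect the few nuclei it calls unstained in infected wells before counting them as errors, because some will be true negatives.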